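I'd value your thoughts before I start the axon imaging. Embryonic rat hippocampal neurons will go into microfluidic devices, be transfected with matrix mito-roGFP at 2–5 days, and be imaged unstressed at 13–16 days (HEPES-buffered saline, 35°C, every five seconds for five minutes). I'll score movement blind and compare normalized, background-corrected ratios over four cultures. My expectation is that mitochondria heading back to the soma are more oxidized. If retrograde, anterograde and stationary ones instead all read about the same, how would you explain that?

Let's first ask whether the sensor could be pinned at one end. Matrix glutathione is strongly reducing, but the alkaline pH also lowers roGFP's midpoint potential, so resting mitochondria usually leave it partly oxidized. We could miss a small further reduction, but we are looking for oxidation, where there should be ample room. DTT followed by an oxidant at the end of imaging would confirm that.

Next, what else differs between our groups? They share sensor, optics and medium, so calibration errors largely cancel, provided we normalize all three to a common reference. Motion doesn't cancel automatically, because moving mitochondria shift between the two exposures. At roughly 0.5 μm per second and a 200 ms gap, that is 0.1 μm, little for an organelle 1–2 μm long measured whole. It would also have to offset a true difference almost exactly to flatten all three groups.

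So we would take the result at face value: in unstressed axons, direction of travel is not appreciably related to matrix glutathione redox state. The sensor is reversible and reports the present balance of oxidation and NADPH-driven reduction, while fusion mixes contents between mitochondria. Retrograde traffic is then most likely routine redistribution. Those mitochondria could still be older, or be selected under stress, but this experiment tests neither.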